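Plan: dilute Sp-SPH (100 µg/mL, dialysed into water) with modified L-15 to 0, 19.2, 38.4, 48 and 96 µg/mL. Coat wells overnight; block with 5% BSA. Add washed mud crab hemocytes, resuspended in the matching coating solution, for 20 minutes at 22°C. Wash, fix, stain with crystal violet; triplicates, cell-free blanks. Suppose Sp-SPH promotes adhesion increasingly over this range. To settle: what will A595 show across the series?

Adhesion assays of this kind assume that the protein is a small addition to an otherwise constant medium. Here the stock is only 100 µg/mL and is in water, so the five solutions contain 0, 19.2, 38.4, 48 and 96% water stock by volume. That matters little for coating, but the hemocytes are then suspended in those same solutions.

Mud crab hemocytes normally live at roughly 800 to 1,000 mOsm/kg. If the modified L-15 matches that, the series provides about 100, 81, 62, 52 and 4% of the proper osmolality, with calcium and magnesium diluted in step. The crab tolerates brackish water by regulating its hemolymph, a protection that isolated cells lack. They should tolerate the first dilution, swell and perhaps degranulate in the middle two, and lyse within minutes at roughly 40 mOsm/kg in the last.

Toxicity from Sp-SPH itself is a much smaller concern. It would have to kill a substantial fraction of cells within 20 minutes, which is unlikely for a protein acting as an adhesion factor.

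A595 should therefore rise at 19.2 µg/mL, perhaps rise further or flatten at 38.4 and 48, and fall sharply at 96, probably to or below the zero-protein value. Adherent nuclei and debris may retain some dye, which cell-free blanks will not correct. The fall would reflect osmotic lysis despite the protein's adhesive activity. To obtain the true dose response, the protein should be exchanged into modified L-15, or concentrated salts added so that every cell suspension has the same osmolality and divalent cation content.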